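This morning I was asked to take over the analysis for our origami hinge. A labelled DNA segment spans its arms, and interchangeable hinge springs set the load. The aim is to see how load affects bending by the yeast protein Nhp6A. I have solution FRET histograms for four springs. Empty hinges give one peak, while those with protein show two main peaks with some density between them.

That density might require hinge and protein together, which empty hinges cannot reveal. I first need the same labelled segment, free in matched solution, with Nhp6A. I also want a cut-spring hinge.

If the free segment lacks the density but hinges retain it across loads, including zero, and across sequences and proteins, I will fit it as a fixed-area Gaussian, sized from well-resolved normalised histograms. Then f = A_bent/(A_bent + A_unbent), since counting background would flatten my curve. If it appears without the hinge or tracks load, I will leave it free and investigate.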